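A urine chemist would naturally assume that dividing by osmolality, the overall concentration of solutes, removes the effect of drinking. From my reading, that holds only for compounds that dilute along with everything else. A steady signal divided by a falling osmolality turns into a convincing, false increase.

Western blots have a counterpart. People divide phosphorylated GSK3β by the total amount of that enzyme, expecting an inhibitor to leave the total alone. But CHIR99021 can lower it, inflating the ratio. In each case the supposed yardstick has behaviour of its own.

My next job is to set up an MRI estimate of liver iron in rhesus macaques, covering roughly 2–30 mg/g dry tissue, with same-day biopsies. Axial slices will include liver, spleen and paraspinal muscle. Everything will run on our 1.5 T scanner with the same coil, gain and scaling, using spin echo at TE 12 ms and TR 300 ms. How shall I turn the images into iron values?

Arbitrary units tempt me to find something to divide by. Yet any variation belonging only to that yardstick would pass into my answer. Muscle would be my osmolality or total enzyme, and with the settings held constant it has little to correct. The match isn't exact: I expect random errors in both directions, which would make similar animals harder to tell apart. I therefore need to examine residual scatter, since a search for a shifted mean could miss it.

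In minipigs, the muscle ratio can be less precise than liver alone on a stable scanner, especially at short TR and below about 34 mg/g. It gains a little only at TR 1200 ms. For macaques I can merely suspect this.

I'll average a 10 × 10 mm liver region, avoiding vessels, and fit ln(biopsy iron) directly to that untransformed signal. A phantom will track drift. I'll record muscle on the same slice, but use it only if it improves predictions for animals left out of the fit.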